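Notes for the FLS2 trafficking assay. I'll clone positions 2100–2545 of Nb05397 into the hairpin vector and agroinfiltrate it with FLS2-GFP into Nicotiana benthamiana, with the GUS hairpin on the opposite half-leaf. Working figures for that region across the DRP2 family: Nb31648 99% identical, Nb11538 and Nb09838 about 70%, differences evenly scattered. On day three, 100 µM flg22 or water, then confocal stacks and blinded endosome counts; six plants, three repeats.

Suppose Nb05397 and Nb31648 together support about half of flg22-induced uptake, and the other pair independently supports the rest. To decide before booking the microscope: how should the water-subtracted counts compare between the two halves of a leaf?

The 446-base hairpin is diced into small RNAs of mostly 21–24 nucleotides. At 99% identity, most match Nb31648 as well as Nb05397. They could also reach the other pair, but at 70% identity with evenly scattered differences, each 21-mer carries about six mismatches. The chance of a perfect match is roughly 0.05% per window, and tolerated near-matches will be scarce. Appreciable silencing would need many effective guides, so that pair should keep working. Spread across the midrib within three days should also be too slight to compromise the GUS half.

Transcript cleavage leaves existing DRP2 protein behind. It would have to be very stable to hide the effect, and three days usually allows substantial depletion, although any remainder will soften the reduction.

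After flg22 treatment, FLS2-GFP either stays at the surface or enters endosomes and eventually the vacuole. Imaging both halves at the same interval keeps that onward loss comparable, while water subtraction removes constitutive puncta.

The DRP2-hairpin half should therefore give about half the water-subtracted count of the GUS half, or somewhat more if depletion is incomplete. Uptake should be clearly reduced but persist through Nb11538 and Nb09838, and the microscope can be booked on that basis.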